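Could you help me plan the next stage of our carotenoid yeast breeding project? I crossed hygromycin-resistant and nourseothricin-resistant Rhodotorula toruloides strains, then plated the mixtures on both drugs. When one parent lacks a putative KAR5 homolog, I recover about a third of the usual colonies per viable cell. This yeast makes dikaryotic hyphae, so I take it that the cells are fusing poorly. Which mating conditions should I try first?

Check fusion before changing conditions. Colonies require fusion and outgrowth, and making dikaryons does not guarantee outgrowth. In Cryptococcus deneoformans, whose nuclei often fuse early, one kar5 parent lowers counts three- to fourfold despite normal fusion. Your species may differ, so test it.

Label one parent fluorescently and score about 100 tube-joined pairs per cross for signal in both cells. Calculate F, the mutant fused fraction over wild type's, and R, the corresponding ratio of colony frequencies. Low F supports your interpretation. Normal F with low R points to loss after fusion.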